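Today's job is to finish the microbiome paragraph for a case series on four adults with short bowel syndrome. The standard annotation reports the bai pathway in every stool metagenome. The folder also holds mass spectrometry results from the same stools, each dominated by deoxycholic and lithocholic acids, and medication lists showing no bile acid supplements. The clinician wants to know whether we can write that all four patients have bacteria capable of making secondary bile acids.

With sequence hits alone, I would hesitate. Short bowel samples with almost no secondary bile acids can still match baiA, baiB, baiCD, baiF and baiH, probably through homologs, and I would need baiE to decide. But each of these stools is already rich in the pathway's products, and no supplement explains them. The chemistry independently shows that bacteria have carried out the conversion. I will accept the annotation, write that all four patients have the capacity, and put the bile acid measurements beside the gene results.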